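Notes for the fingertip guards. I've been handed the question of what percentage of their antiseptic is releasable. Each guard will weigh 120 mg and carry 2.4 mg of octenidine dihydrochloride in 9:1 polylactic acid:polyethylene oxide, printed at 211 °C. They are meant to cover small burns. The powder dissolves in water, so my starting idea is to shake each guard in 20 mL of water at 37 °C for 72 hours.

That would badly undersell them. Printed this hot, this blend releases hardly any octenidine into water, whereas three days in 2 wt% Tween 20 surfactant brings out nearly all of it. I'll keep my volume, temperature and timing, switch to Tween, and calculate the percentage as 100 × concentration in mg/mL × 20 mL / 2.4 mg. I can't assume a burn would receive that much, since culture media recover only around a tenth or less. I'll put matched guards in simulated wound fluid and report both percentages.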